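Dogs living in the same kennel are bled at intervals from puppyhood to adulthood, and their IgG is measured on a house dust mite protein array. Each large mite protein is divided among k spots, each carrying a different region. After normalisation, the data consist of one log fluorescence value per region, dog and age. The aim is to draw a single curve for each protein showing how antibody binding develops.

Each spot captures its own antibody population, so regions can level off at different ages, whether biologically or through saturation. Suppose one region has already reached a constant level C, while the other k − 1 each rise by d and remain below C.

The maximum is C both before and after, giving zero change. Its source is also unchanged, so a test for switching of the top region detects nothing.

The sum, however, gains (k − 1)d. Hence the mean log signal, (x₁ + … + xₖ)/k, gains d(k − 1)/k even with the dominant region included. Conversely, if just one region responds, the mean shrinks its rise to d/k.

The choice therefore depends on the trajectories. A constant region varies only through noise and should correlate poorly with rising ones. Compute pairwise correlations across ages within dogs, average over pairs and dogs, and plot strongly bound proteins that do no better than background proteins. Where a high, steady region overlies changing ones, average all k regions at every age.

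These sizes follow from arithmetic alone, and only your plots can establish whether mite proteins behave this way.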